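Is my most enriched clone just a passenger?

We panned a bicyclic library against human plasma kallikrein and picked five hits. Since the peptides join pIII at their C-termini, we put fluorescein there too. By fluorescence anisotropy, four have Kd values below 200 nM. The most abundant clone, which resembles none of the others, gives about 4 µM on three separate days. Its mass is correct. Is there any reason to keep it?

Yes, because you have never measured it without the dye. Tolerating pIII is no guarantee of tolerating fluorescein, which might clash with kallikrein or change the shape of the loops. The loss can be around two orders of magnitude, and it would reproduce perfectly every day.

Have all five made unlabelled and N-terminally labelled, keeping the spacer short and the scaffold unchanged. If you can only buy one set, buy the unlabelled one. Run that set over kallikrein by surface plasmon resonance and base your ranking on those affinities.

To compare label positions, hold each conjugate near 1 nM and vary the enzyme. Fit anisotropy using fraction bound = [S − √(S² − 4RL)]/(2L), where S sums total enzyme R, total conjugate L and Kd. Keep as your tracer a form that matches its unlabelled parent within a few-fold.

This effect is sparsely documented, so do not assume the N-terminus will win. If the unlabelled clone is also micromolar, avidity may have carried it through panning, and you can let it go.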